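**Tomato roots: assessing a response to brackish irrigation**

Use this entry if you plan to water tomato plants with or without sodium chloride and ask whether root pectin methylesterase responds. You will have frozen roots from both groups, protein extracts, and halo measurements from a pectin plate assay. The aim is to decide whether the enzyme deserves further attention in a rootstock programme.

**Possible problem.** Matching halos could lead you to drop the enzyme too early. In Arabidopsis seedlings, salt treatment strengthens de-esterification signals in soluble pectin with no detectable change in extractable activity. Sodium salt in the plate itself strongly raises measured activity. Whether tomato behaves this way is not established, so check both the assay and the roots.

**Cause.** This is unresolved. Extraction may remove salt that was stimulating existing enzyme. Alternatively, salt may free pectin that was already de-esterified and enlarge halos partly through easier diffusion.

**Check the assay.**

1. Prepare plates of 0.1% highly esterified pectin and 1% agarose in 12.5 mM citric acid and 50 mM Na₂HPO₄, pH 7.0. Include an extra 100 mM NaCl in half, and water in the rest.
2. Apply a single extract of untreated roots to both types, using 5 µg protein and identical buffer volumes. Put boiled extract on each.
3. Leave overnight at 37°C, stain and measure halo areas.

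**Check the roots.**

1. Take 2–3 mg of alcohol-insoluble residue from each treated and untreated sample. Give it two 1 h boils, each in 250 µL water, and pool its supernatants.
2. Dot 5 µg sugar onto membranes, adding controls de-esterified in Na₂CO₃ at pH 11.
3. Apply antibody 2F4 in 20 mM Tris-HCl (pH 8.2), 150 mM NaCl and 0.5 mM CaCl₂. The calcium is essential. Run LM18 or JIM5 in support, and avoid relying on LM19 or LM20.

**Act on the result.** Unequal halos between plate types establish that the assay is salt-sensitive at pH 7.0, though not necessarily at acidic wall pH. Equal halos do not exclude a wall change. If treated roots give stronger dots, report a change in their soluble pectin fraction and keep the enzyme under investigation, even when the extracts match.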